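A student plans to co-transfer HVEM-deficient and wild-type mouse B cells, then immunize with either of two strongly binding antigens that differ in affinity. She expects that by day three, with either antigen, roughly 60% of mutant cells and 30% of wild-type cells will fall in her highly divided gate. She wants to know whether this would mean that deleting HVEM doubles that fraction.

**1. What would the quick conclusion, "deletion doubles it," get wrong?**

It assumes that wild-type cells would reach only 30% anyway. HVEM-deficient competitors can reduce their neighbors' division, and that reduction can supply most of the gap. Agreement between her antigens is no safeguard, since the shift occurs with strong binders about a thousandfold apart in affinity. Later selection readouts can mislead too, because the neighbors can become enriched for an affinity-improving mutation.

**2. What should she add?**

For each antigen, about half the hosts should receive wild-type littermate cells in place of mutants. The reference cell preparation, allotypes, mixing ratio, dose and immunization must match. These hosts show how the reference behaves beside an ordinary competitor.

**3. How should she reach her conclusion?**

She should plot all four populations and calculate mutant minus littermate, reference with mutant minus reference with littermate, and the first difference minus the second. Each needs a confidence interval, with mice as replicates and experiments as blocks. Unless the reference interval excludes a meaningful part of the gap, she should not assign it all to the mutant. Her report should give both changes.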